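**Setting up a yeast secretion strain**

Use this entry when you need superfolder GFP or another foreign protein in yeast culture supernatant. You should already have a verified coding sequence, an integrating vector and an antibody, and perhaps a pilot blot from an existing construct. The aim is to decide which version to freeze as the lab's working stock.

1. **For superfolder GFP in S. cerevisiae, attach only the Ost1 signal peptide, preserving cleavage.** Ost1 acts cotranslationally, so the α-factor pro region's rescue of posttranslational endoplasmic reticulum (ER) entry is redundant. Including it speeds ER exit but worsens Vps10-dependent loss and lowers wild-type yield.
2. **In Pichia, keep the Ost1–pro hybrid as a candidate.** It secretes this GFP well, with almost none in vacuoles.
3. **For anything else, try Ost1, the hybrid and the whole α-factor leader.** Preferences differ even among fluorescent proteins.
4. **Blot supernatant and cells from single-copy integrants at working expression levels.** Other labs report mixed outcomes, so check GFP too.
5. **Confirm product size or mass.** Abundant protein may still carry leader.
6. **Image before redesigning.** Cytosolic signal shows failed import, and signal within FM 4-64-labeled vacuoles shows diversion. ER signal alone is compatible with good secretion.
7. **If product is diverted, delete Vps10 domain 1 where permitted.** This improves GFP recovery while mostly preserving hydrolase sorting. Check that carboxypeptidase Y does not leak out.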